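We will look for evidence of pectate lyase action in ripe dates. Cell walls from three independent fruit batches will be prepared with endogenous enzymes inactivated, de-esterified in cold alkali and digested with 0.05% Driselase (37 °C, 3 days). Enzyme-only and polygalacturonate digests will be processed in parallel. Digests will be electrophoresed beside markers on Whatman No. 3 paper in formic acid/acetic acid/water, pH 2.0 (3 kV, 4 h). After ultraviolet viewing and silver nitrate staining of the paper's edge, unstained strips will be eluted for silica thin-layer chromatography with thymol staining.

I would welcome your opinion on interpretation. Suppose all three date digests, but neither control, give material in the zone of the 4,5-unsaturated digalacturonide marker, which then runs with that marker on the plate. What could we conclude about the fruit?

Let's start with what we are detecting. At pH 2.0, ordinary galacturonides are barely ionised, whereas the 4,5-unsaturated residue is more acidic and pulls its dimer ahead towards the anode. Ultraviolet absorption and silver staining are not very specific, so could another fruit acid or a sugar phosphate imitate it? It would have to survive wall washing, match the marker in both electrophoresis and silica chromatography, and stain as a carbohydrate with thymol. That combination is unlikely.

Now let's imagine that no lyase ever acted in the fruit. Driselase hydrolyses homogalacturonan essentially to galacturonic acid, and hydrolysis creates no double bond, so our marker zone should lack the dimer. If Driselase had appreciable lyase activity of its own, the polygalacturonate digest would reveal it, because we have supplied plenty of ideal substrate for three days. That control is negative, and the enzyme-only digest excludes material carried in with the enzyme. So the unsaturated ends were in the walls before digestion.

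Could we have made them with alkali? Methyl-esterified pectin can undergo β-elimination, and unesterified polygalacturonate doesn't test for that. But in the cold, ester hydrolysis strongly outpaces elimination and removes the very groups that make the chain susceptible. We would expect traces at most, which makes this a poor explanation for a clear spot. Esterified pectin taken through the same steps would put a number on that background if the signal were marginal.

We can therefore conclude that ripe date walls contain pectin with 4,5-unsaturated non-reducing ends, which Driselase releases as the dimer. With endogenous enzymes inactivated during preparation, that is good evidence of pectate lyase action in the fruit in all three batches. It doesn't identify the protein responsible, or tell us when the cuts occurred or how much they contributed to softening.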